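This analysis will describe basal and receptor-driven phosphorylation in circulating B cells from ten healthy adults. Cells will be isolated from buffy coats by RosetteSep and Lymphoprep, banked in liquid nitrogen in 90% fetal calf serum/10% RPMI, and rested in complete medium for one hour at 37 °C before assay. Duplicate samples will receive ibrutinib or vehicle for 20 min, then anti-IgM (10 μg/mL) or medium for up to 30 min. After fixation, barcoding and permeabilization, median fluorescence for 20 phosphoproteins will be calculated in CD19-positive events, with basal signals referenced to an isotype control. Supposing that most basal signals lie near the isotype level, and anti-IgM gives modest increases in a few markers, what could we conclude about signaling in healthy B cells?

We could conclude very little about healthy B cells, because the freezing medium as written contains no cryoprotectant. Low basal signals and weak responses could simply reflect dead or damaged cells.

Freezing in itself would be an acceptable compromise, since lymphocytes banked in 90% serum with 10% DMSO and then rested generally retain useful B cell receptor responses. Here, however, the 10% is RPMI. Serum alone gives little protection against ice and osmotic injury, so most cells would be expected to die, and an hour at 37 °C will not restore them. Dead cells can still stain for CD19, but they lose ATP and phosphoproteins and bind antibodies nonspecifically. With no viability gate, they could dominate the medians, while any survivors would be a stressed, selected minority.

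Healthy resting B cells can have basal signals near isotype, so that finding alone is unremarkable. However, anti-IgM should clearly increase phosphorylation of SYK, BLNK, PLCγ2, AKT and ERK. Duplicates, barcoding and vehicle controls cannot recover a response lost from every sample, and a small ibrutinib effect would be equally uninterpretable.

We will first check whether RPMI is a recording error for DMSO, and measure recovery and viability in a thawed vial. If DMSO was omitted, we will collect new cells and use them fresh or freeze them slowly in 90% serum/10% DMSO. The repeat will include a fixable viability dye and a fresh versus thawed comparison for a few donors.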